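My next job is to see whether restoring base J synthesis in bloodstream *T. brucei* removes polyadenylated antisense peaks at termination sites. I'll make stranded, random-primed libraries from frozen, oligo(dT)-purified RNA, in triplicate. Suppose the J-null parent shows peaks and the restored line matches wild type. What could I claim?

A flat trace makes me ask what has been lumped together, since one component can mask another. Attentive mice tend to switch sides after a wrong choice, but adding in their inattentive spells buries that tendency.

Masking requires the other component to be in the sample. Libraries made by rRNA depletion alone carry 10–100 times more baseline antisense, which probably conceals J-dependent peaks, although they reveal the broad rise after histone H4v loss. Hence the need for both preparations in an open search.

But my input is already poly(A)-selected, and random priming can't bring the discarded background back. I'll proceed as planned, compare each line with wild type, and take that outcome to mean that restoring J removes the polyadenylated peaks.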